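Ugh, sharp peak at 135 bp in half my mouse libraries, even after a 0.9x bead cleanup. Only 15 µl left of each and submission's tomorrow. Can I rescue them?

Yes, very likely. A sharp 135 bp peak is almost certainly adapter dimer, and a second cleanup at 0.8x usually clears it. That assumes your library peaks around 300 bp or above. For small RNA or other very short inserts, use gel purification instead.

1. Qubit 1 µl of each. You may lose 30 to 50%, so compare that with the facility's minimum and try your least precious library first.
2. Bring each to 50 µl with 10 mM Tris pH 8, since small pipetting errors shift the ratio at 15 µl.
3. Add 40 µl of well resuspended, room temperature beads, mix and leave for five minutes.
4. Clear on the magnet and remove all the supernatant, which holds the dimer. Save it until you've confirmed recovery.
5. Wash twice with 200 µl of fresh 80% ethanol, remove the last drops and dry for about two minutes, without letting the beads crack.
6. Elute in 17 µl, recover 15 µl, and rerun the Qubit and trace.

Aim for under about 0.5% dimer by molarity for patterned flow cells, because it clusters more efficiently than your library. If a peak remains and you have enough DNA, repeat at 0.8x. If it's clean but too dilute, three or four PCR cycles with P5/P7 primers and another cleanup should recover enough, at the cost of some duplicates.

If they're uniquely indexed and sharing a lane, the safer route for weak libraries is to pool the affected ones by the molarity of the main peak and clean that pool twice. Email the facility today, too, as many will do that cleanup for you or accept a smaller volume.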